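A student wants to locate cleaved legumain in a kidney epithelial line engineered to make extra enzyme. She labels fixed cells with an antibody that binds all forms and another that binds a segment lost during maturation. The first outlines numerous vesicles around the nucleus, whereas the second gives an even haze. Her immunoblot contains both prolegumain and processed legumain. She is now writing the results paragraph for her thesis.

**Has she shown that the vesicles contain cleaved legumain?**
She has not. Precursor would look the same if its conformation or a bound protein hid the segment, and the blot does not locate either form.

**Which experiment should come next?**
She should apply both antibodies, under identical conditions, to cells containing prolegumain but no cleaved protein detectable on a reducing blot.

**What should she write if those cells show the same mismatch?**
She should leave the vesicular form unidentified. A pattern that arises without detectable cleavage cannot distinguish processed enzyme from concealed precursor.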